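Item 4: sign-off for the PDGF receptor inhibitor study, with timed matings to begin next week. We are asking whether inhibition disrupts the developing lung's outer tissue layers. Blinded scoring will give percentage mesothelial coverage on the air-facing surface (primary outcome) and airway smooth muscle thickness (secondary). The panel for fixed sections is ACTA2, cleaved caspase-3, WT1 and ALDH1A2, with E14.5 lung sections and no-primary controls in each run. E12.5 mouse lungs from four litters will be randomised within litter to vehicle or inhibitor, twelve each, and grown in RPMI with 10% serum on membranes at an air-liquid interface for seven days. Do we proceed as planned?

Seven days is a long time for the outermost cell layer of an E12.5 lung to sit facing air. Mesothelium normally lies against pleural fluid, and here it will have a thin film of serum-containing medium while the explant flattens and spreads. The primary outcome assumes that vehicle-treated lungs still have a recognisable mesothelium on that surface at the end.

The E14.5 sections will show that the antibodies recognise mesothelium that developed in an embryo, and the no-primary controls will exclude secondary antibody background. Both could look perfect while the cultured surface has lost its mesothelium. Those cells might die, migrate inward, or turn down WT1 and ALDH1A2 as they adopt a mesenchymal state in serum. Resident macrophages can also expand in lung explants and collect at the surface, and some myeloid cells express ALDH1A2, so that marker alone could mislead. If vehicle coverage is already near zero, the inhibitor has nothing to reduce, and a null result would say little about PDGF signalling.

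Other worries seem better covered. Randomisation within litter balances developmental stage, blinding protects the scoring, and twelve lungs per arm is reasonable for a substantial effect. Cleaved caspase-3 will help reveal ongoing toxicity, although it cannot show cells lost days earlier. ACTA2 should still identify airway smooth muscle, but that would rescue only the secondary outcome.

I cannot tell from the plan whether the layer will survive. The vehicle arm would eventually reveal that, but only after all four litters had been fixed at an unusable endpoint, whereas finding out first costs one litter and a few weeks.

I would mate for one pilot litter next week and hold the main study. Its lungs should be grown in vehicle under the exact planned conditions and sectioned at days zero, three and seven, looking for a flat, WT1 and ALDH1A2 double-positive layer on the air-facing surface. If coverage remains substantial at seven days, we proceed unchanged. If it lasts only to day three, we shorten the experiment, and if it is already gone, we change the culture method before testing the inhibitor.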